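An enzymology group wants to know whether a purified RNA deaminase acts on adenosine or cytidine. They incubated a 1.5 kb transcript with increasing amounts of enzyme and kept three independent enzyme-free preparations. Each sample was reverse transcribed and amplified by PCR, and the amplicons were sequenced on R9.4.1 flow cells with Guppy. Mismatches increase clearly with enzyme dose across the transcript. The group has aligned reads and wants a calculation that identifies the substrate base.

The usual calculation pools mismatches by reference base and selects the largest increase. Its weakness is the assumption that errors appear at the altered base. In R9.4.1/Guppy direct RNA sequencing, that can fail, because modified C can raise mismatches mostly at the already unreliable U. One must then normalize each position to controls and inspect the bases at the most affected sites. Whether that is needed here follows from how these reads were made.

1. Deamination turns A into inosine or C into U.

2. Reverse transcription and PCR copy inosine as G and U as T. Each event becomes an ordinary substitution at its original position.

3. The pore reads the amplicons, which contain only standard DNA bases. No modified RNA enters it, so the cause of the misleading U signal is absent, and pooling is appropriate.

4. Orient all reads to the transcript. For each reference base b, sum the mismatches X and matches M over its positions, and calculate r(b) = X / (X + M).

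5. Let e(b) be the mean rate in the enzyme-free samples, which includes copying and calling errors. If a fraction f of that base is converted, unconverted copies mismatch at about e(b), and converted copies nearly always mismatch. Therefore r(b) ≈ (1 − f) × e(b) + f.

6. Rearranging gives f ≈ [r(b) − e(b)] / [1 − e(b)]. Calculate this for all four bases at every dose.

7. Select the base whose f grows with enzyme amount and clearly exceeds the variation among the enzyme-free preparations.

8. Confirm the direction of the change. Adenosine deamination should give A-to-G substitutions, whereas cytidine deamination should give C-to-T.

The group can report the base with the dominant pooled increase as the substrate, and f as its approximate average conversion.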